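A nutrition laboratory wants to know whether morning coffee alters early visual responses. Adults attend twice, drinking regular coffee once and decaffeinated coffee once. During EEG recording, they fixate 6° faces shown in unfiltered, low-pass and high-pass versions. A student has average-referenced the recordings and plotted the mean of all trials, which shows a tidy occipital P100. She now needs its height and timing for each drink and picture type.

**1. Does her plot justify measuring at O1, Oz and O2?**

No. Two positive responses can mask a negative third. With small, central high-pass faces, all three sites may dip when a P100 is expected, probably because fine detail evokes an overlapping negativity. A coffee effect on that negativity could be mistaken for a P100 change.

**2. Where should she measure?**

She should plan on PO7 and PO8 throughout. Because laboratories disagree about the reversal, she should inspect all five channels for each drink and picture type separately, alongside scalp maps at about 100 ms. A channel qualifies only if it always has a positive-going peak, regardless of the coffee effect there.

**3. Suppose the high-pass peak falls near 140 ms. Is it valid?**

Yes, if it is clearly positive and precedes the N170. Neither its latency rank nor its amplitude rank is established. She should stretch a starting window of 60 to 140 ms for every condition, then extract each participant's highest local maximum per electrode and condition, flagging waveforms without one.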